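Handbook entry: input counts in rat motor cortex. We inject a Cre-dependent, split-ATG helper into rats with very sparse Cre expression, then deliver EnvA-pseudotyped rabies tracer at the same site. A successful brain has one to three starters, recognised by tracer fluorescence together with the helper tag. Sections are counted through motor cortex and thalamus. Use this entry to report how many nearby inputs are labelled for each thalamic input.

Usually every tag-negative, tracer-positive cell counts as an input. However, even split-ATG helpers leak TVA without Cre, admitting tracer into nearby cells that can rival one starter's inputs.

1. Inject several no-Cre rats identically and match survival time, because labelling accumulates.
2. Check that their thalamus is unlabelled, since this background should stay local.
3. Report (mean local − mean control)/mean thalamic count, because only local counts are inflated.
4. Recalculate each brain using the highest control count, because background varies. Claim only what survives.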